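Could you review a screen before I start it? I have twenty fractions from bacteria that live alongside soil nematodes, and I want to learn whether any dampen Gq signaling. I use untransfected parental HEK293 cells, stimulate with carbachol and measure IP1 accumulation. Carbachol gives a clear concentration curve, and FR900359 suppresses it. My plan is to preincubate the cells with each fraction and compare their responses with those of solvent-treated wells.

Your plan is suitable. I would alter it if you were expressing a nematode Gαq in Gq/11-knockout cells, where a response may appear only when RIC-8A and extra M3 receptor are supplied together. Here only the fractions have a nematode connection. Parental HEK293 cells signal through their own human Gq/11 and M3, so there is no foreign G protein to support.

Choose a carbachol concentration on the upper rising part of your curve. Preincubate with each fraction, stimulate in LiCl buffer, and subtract the IP1 concentration of unstimulated wells given the same treatment. Express that difference relative to the solvent control, keeping FR900359 as your reference inhibitor.

Retest active fractions as dilution series, check cell viability, and confirm them with a calcium assay. A hit shows inhibition somewhere in the human pathway, and further work would be needed to identify its target.

Labs do not all get the same results from these assays, so verify your signal window on three separate days before using up the fractions.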